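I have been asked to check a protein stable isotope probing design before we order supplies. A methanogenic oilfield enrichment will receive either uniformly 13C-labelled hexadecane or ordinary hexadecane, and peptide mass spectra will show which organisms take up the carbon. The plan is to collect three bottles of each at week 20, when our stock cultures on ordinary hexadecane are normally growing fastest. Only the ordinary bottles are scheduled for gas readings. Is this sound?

A hasty reading of weak peptide labelling at week 20 would be that these organisms assimilate little hexadecane, when the labelled bottles might simply not have started. These enrichments can degrade uniformly labelled hexadecane many weeks later than the ordinary compound. Using a mass spectrometer instead of a density gradient does not help me, because the delay happens in the bottle.

I cannot dismiss it on the grounds that carbon isotope effects are normally small. The cause is unknown and could lie in the isotope or the preparation. Nor can I just add two months, since our culture and lot might have a different delay or none.

What I need most is methane readings from the labelled bottles themselves. I will inoculate both treatments and substrate-free controls from one culture, keeping at least three of each and adding labelled spares. I will measure them all fortnightly, subtract the control methane, and reserve extra months of incubator space.

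I am sending the plan back with week 20 marked as provisional. We will collect protein only from active bottles, during each treatment's own exponential phase.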